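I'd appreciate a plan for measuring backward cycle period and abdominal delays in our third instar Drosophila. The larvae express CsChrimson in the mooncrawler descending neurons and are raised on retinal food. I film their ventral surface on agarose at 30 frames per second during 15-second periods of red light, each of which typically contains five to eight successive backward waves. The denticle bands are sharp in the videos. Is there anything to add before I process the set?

Begin by picking the straight bouts out of your existing videos, keeping those with at least three waves. Backward contractions are often uneven between left and right, and bending distorts segment lengths, so this screening deserves the most care.

The preparation needs nothing extra. A shortage of cycles arises in wild-type larvae, which seldom reverse for more than a couple of waves. For them, the remedy is a dental floss filament left knotted around the thorax. Your light stimulus already sustains five to eight waves without handling, so a tie would only add a second stimulus.

For each accepted bout, track the spacing of adjacent denticle bands to obtain A1–A7 lengths. Identify the strongest frequency, f, in the A7 trace and invert it for the period. Compute multitaper coherence between A7 and every other segment at f, and verify that it is significant. Divide each unwrapped phase, in degrees, by 360f. Plot those times against segment number and take the size of the fitted slope as your delay. Summarize by animal, and describe the crawling as optogenetically evoked.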